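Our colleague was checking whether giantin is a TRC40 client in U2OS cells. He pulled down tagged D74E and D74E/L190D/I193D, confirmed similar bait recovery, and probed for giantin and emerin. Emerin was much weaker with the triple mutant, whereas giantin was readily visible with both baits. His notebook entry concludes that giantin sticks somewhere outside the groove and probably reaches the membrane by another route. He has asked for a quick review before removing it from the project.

Giantin should stay in the project. The emerin blot shows that the mutant rejects an ordinary client, but it cannot show that the groove rejects everything. Giantin has a central transmembrane histidine, as do golgin-84 and CASP, and this group is retained by L190D/I193D. The introduced negative patch may suit their segments.

The missing sample is D74E/L190K/I193K. He should run it beside both existing baits, wild type and empty vector, using ultracentrifuged cytosol free of detergent and crosslinker. For each lane he should calculate giantin divided by bait and normalize to D74E. If lysines reduce recovery, charge-sensitive groove binding is the likely reading. If recovery holds or rises with both charges, another mode becomes plausible. Either outcome is possible, since these golgins do not all behave alike. The electrostatic account is unproven, and mutating the histidine would test it.

His remark about another route needs its own experiment, which is to measure giantin after depleting TRC40 and WRB together. Redundancy would not explain the band, because Sec61β has backup routes and still loses binding.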